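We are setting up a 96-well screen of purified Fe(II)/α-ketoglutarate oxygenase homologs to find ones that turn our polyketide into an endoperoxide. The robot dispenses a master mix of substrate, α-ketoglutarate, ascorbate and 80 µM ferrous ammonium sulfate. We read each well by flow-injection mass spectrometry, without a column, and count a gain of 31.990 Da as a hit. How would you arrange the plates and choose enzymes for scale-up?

Take the iron out of the master mix. Whatever the proteins cannot bind may convert your endoperoxide into a rearranged compound that also shows a gain of 31.990 Da. Flow injection would score the two alike, and scaling up that mixture could deliver only the isomer.

Prepare the homologs in chelator-free buffers and give each a primary well that depends on the iron it brought through purification. Give it a neighboring comparison well with 100 µM FeSO₄. Stop the plate with cold, unacidified acetonitrile, then send both wells of every hit through an LC column. Where supplementation swaps a peak for another of the same mass, scale up without iron. Where the products agree, supplementation is acceptable.

Some homologs may have lost their metal, so retest inactive ones with up to about one equivalent of iron. Rank them by the identity of their products, since substrate loss can mislead.

Little is known about how often this artifact occurs. To check yours, put some isolated product in an enzyme-free well with Fe(II) and ascorbate, and look for the second peak by LC-MS.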